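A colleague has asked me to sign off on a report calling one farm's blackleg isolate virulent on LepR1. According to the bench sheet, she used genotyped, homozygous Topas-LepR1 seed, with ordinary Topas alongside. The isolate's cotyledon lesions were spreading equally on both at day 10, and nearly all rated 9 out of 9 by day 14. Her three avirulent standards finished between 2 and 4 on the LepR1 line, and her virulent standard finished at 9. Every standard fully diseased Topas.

A rushed sign-off could mistake weakly expressed resistance for virulence if the gene sat in a poor background. That happens with some Westar-derived lines, where one avirulent isolate can look fully contained while another scores around 8. With such a line, or an unvalidated one, I would withhold the call until the isolate had been tried against the same gene in a stronger host.

Her seed, though, is Topas-LepR1, the very line I would have requested. Its identity is confirmed, it holds all three avirulent standards well down, and it lets the virulent standard through. I have no reason to suspect the background.

That leaves my routine checks. The farm isolate exceeds 8 on the parent, so the inoculum worked. Disease on the resistant line matches the parent at both readings, with no early restriction and no cluster of resistant lesions hidden in the mean.

I will sign the report without asking for another experiment. The isolate is virulent on LepR1 in the cotyledon assay, although that alone does not predict how the farm's crop will perform.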